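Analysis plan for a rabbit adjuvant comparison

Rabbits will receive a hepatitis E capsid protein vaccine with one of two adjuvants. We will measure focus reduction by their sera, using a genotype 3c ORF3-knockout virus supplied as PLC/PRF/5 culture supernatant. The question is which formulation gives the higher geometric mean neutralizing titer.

All titers will be measured against detergent-stripped virus. The knockout leaves these cells quasi-enveloped and shielded from anti-capsid antibodies, so untreated stock would make responders in both groups look negative. Clarified supernatant will receive sodium deoxycholate to 1% for 2 hours at 37°C, followed by ultrafiltration at a 50,000 molecular weight cutoff. This exposes the capsids and leaves them infectious. We will test fourfold serum dilutions against a fixed infectious dose of the treated stock and compare the adjuvants on the resulting log titers.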